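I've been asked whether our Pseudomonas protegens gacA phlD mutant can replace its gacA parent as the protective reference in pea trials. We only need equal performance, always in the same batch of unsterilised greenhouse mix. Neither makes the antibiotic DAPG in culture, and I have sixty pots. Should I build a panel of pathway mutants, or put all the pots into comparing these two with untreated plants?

An early step is missing and I'm scoring only the outcome, so a substitute route could hide the loss. Immune cells switched from glucose to galactose do something comparable, sustaining their signalling through extra respiration.

Here, outside phloroglucinol may replace what PhlD makes and feed the surviving downstream enzymes. Equal protection therefore wouldn't exclude DAPG. That claim would take a phlA deletion and feeding tests.

But I'm being asked whether the strain works in this mix. Protection achieved with borrowed precursor counts just as much, and I'm testing under the conditions of use.

I'll take the direct comparison, with twenty randomised pots per treatment. I'll set the acceptable loss of protection beforehand, and approve the replacement if the confidence interval excludes anything worse.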